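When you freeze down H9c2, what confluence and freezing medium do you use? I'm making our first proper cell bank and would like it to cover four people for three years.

Freeze at about 70% confluence in complete DMEM (10% FBS) with 5 to 10% DMSO. Using 90% FBS with 10% DMSO also works, but costs more. Never let the cultures become confluent, because H9c2 start to differentiate and you lose myoblasts.

Four people each thawing every two months will use 72 vials in three years, so I'd make two tiers.

- Freeze 10 to 15 master vials from your earliest passage, then expand one into about 90 working vials. These large cells give modest yields, so count one flask before planning, and make two or three batches if needed.
- Feed the day before, then freeze 0.5 to 1 million cells in 1 mL per vial. Keep them cold and start freezing within about 15 minutes of adding DMSO.
- Cool at 1 °C per minute to −80 °C and move to vapour-phase nitrogen the next day. Keep some masters in a second tank.
- Test for mycoplasma and confirm identity, remembering that human STR panels won't authenticate a rat line. Thaw a vial from each batch after a week, looking for over 80% viability and normal growth.

Have everyone retire cultures about ten passages after thawing, and reserve one serum lot if you can. Make new working stock from a master when you're down to 15 vials.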